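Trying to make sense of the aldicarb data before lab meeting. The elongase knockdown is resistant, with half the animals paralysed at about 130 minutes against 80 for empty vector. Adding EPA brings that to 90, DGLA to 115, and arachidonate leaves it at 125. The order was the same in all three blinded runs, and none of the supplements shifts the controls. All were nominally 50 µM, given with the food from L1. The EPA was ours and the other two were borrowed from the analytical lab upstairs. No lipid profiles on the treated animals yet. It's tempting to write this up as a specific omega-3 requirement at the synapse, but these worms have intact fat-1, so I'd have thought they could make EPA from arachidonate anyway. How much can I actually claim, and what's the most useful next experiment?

You can claim that the knockdown causes aldicarb resistance and that EPA largely reverses it. Omega-3 specificity is premature because, as you say, FAT-1 should convert arachidonate to EPA. DGLA reaches EPA less directly yet seems to do better, so my first suspicion is the borrowed arachidonate, which may be oxidised, less concentrated than you think or in a different chemical form. Mixed into the bacteria just before seeding, free arachidonic acid can fail where its methyl ester rescues, possibly because the ester crosses membranes more easily.

The most useful experiment is a repeat with fresh lipids and matched fatty acid profiles.

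1. Ask upstairs about age, storage, solvent, concentration and chemical form, and check your EPA label too. Analytical labs often keep methyl esters or dilute standards, and you could find that out before the meeting.
2. Buy all three as methyl esters and repeat at 50 µM, calculated over the agar volume, with matched vehicle and both RNAi conditions. Add 25 and 100 µM if you can, to catch differences in potency, and fresh free arachidonic acid to see whether form matters in your assay.
3. Collect a few hundred to a thousand well-washed adults per condition from parallel plates for GC of fatty acid methyl esters.

If fresh arachidonate rescues, the old stock or its form was the problem. If neither arachidonate nor EPA rises in those worms, look at delivery. If arachidonate accumulates but EPA stays low and rescue fails, conversion is limiting and your omega-3 idea gains support. If EPA recovers fully without rescue, total EPA doesn't explain the phenotype, and I'd check by qPCR that EPA feeding isn't weakening the RNAi.

The direct test of specificity is then to supplement the knockdown in a fat-1 mutant, which is also your best route if GC is unavailable. Rescue by EPA but not arachidonate, both as fresh methyl esters, would be good evidence.

Placing the defect at the synapse needs separate support, so run levamisole alongside. A normal response points towards reduced acetylcholine release, while resistance suggests a muscle or drug penetration problem.

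For lab meeting, I'd say: "EPA largely restores aldicarb sensitivity in three blinded runs. Specificity is unresolved pending matched stocks and lipid profiles."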